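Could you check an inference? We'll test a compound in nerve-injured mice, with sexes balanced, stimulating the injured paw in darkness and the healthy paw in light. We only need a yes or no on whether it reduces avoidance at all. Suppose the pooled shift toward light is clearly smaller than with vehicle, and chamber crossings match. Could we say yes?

Sedation is the usual objection, but matching crossings argue against it.

Your mean does merge groups that may respond unequally, and an unchanged group can mask a changed one. Thawed cartilage microtissues, for instance, can score as mostly viable with their surfaces dead. In your assay, vehicle females may never shift toward the light, despite total times resembling the males'. Including them could halve the apparent effect.

That dilution pulls a difference toward zero, though. It threatens a negative result or an estimate of size, and cannot manufacture the clear reduction you describe. Your question doesn't depend on how large the effect is or which sex supplies it.

So you could say yes. Keep the pooled comparison, give its confidence interval, and state that the compound reduces avoidance on average in this cohort.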